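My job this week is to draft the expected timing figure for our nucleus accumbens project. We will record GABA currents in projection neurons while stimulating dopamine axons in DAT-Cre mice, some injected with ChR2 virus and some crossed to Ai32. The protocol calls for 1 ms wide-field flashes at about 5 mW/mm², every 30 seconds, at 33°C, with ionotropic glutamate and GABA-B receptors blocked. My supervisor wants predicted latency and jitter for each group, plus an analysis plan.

I will put the Ai32 latencies later, since those axons probably have less opsin and need longer to reach threshold. Our first few cells can tell me how much later.

My instinct is to raise their jitter too, but what would make the delay vary? This flash should fire even weakly expressing axons dependably, and downstream of the spike both groups use the same synapse. If every sweep is late by the same amount, the standard deviation does not move. So my jitter panel gets two low, overlapping clouds of points.

I need flash-to-onset times from unaveraged sweeps, then a mean and SD per cell. Each measure gets its own Mann–Whitney test and confidence interval, and latencies stay separated by route. I will also plot onset against sweep number, because drift would inflate the SD.

Late Ai32 currents alone will not make me suspect an extra synapse. For that question I need a known direct connection recorded with Ai32. The evidence for equal jitter is modest, so if I see extra scatter or failures, I will vary the light power first.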